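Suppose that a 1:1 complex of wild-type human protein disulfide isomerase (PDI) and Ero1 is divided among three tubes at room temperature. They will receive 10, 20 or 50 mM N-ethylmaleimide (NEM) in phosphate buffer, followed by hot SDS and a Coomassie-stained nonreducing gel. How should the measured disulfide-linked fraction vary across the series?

All three measurements rely on halting a reaction whose participants stay together. Wherever that halt is incomplete, the initial form is undercounted and its products are overcounted. Even at −80°C, apolipoprotein F in plasma slowly leaves its lipoprotein carrier, and later looks as though it had never been bound.

The released material here is monomeric PDI, and the likely agent is the resolving cysteine next to the intermolecular bond. A peculiarity of this complex is that the cysteine seems inaccessible to NEM while folded, and attacks once unfolding begins. Expect about the same low linkage in every lane, possibly sixfold too low. That plateau could easily be mistaken for complete trapping.

Read it only as a floor, which neither more NEM nor longer treatment will raise. Compare it with the 1:1 co-purification ratio, then process a PDI Cys400-to-alanine complex identically. A much stronger linked band at the same position implicates the resolving cysteine. Present all three measurements, without taking the mutant's value as the exact wild-type occupancy.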